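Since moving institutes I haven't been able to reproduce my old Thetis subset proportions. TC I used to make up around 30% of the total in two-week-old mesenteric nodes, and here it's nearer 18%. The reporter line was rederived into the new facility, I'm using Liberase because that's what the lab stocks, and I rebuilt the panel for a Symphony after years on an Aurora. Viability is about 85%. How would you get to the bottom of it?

My first suspect is the digest, followed closely by the panel. Rule out both before blaming the facility.

1. Liberase may be clipping NCAM1 or releasing subsets differently, even at 85% viability. Check the blend, since TM and TH contain more thermolysin than TL. Pool and mince P14 littermate nodes, then split them between Liberase and your exact old protocol. Compare NCAM1 brightness and bead-based counts, and switch back if TC I recovers.

2. The Symphony panel may be losing dim reporter or NCAM1 signal to spread and autofluorescence. TC I expresses the least RORγt and straddles the reporter threshold, so it suffers first. Check fluorescence-minus-one controls and a reporter-negative littermate, restore your old clones and put NCAM1 on a bright dye. If you can borrow an Aurora, run both digests on both instruments that day.

3. Rederivation changes the microbiota and could shift the timing of the Thetis wave. If the technical comparisons agree, sample P10, P14 and P18 across three litters, recording pup weights.

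Before using any mice, compare your old and new files, also counting total TC I as Lin− CXCR6− MHCII-high NCAM1+ cells without the reporter gate. A steady total with fewer reporter-positive cells points to reporter detection or expression. Dimmer NCAM1 with more unassigned cells suggests misclassification, whereas unchanged TC I numbers with more TC II to IV mean only the denominator has moved. If 18% survives all these checks, treat it as your new baseline and use local controls.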